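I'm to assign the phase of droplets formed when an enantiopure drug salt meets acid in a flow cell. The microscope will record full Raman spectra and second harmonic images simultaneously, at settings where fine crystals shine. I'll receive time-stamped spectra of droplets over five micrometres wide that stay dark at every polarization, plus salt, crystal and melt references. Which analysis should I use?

Reference matching is the natural choice, although it makes me think of identities that rest on a coincidence. A protein hexamer can pass for a tetramer because both can leave a sizing column at the same volume. The equivalent here would be an unknown polymorph sharing a melt band and inflating my amorphous count.

For that to happen, crystals must reach me without having faced an unrelated test. These droplets will already have faced one, at the same place and moment. Enantiopure crystals lack a centre of symmetry, so second harmonic imaging suits them, and varying the polarization covers unlucky orientations.

Ordinary matching will do, then. I'll overlay each spectrum on the three references and label those that follow the melt as amorphous at the time recorded.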